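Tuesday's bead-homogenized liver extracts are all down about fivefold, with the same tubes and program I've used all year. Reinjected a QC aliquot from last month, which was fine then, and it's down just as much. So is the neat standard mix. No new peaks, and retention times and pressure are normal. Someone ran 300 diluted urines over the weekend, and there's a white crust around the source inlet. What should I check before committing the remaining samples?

Check the source inlet first, because it is very likely fouled with salts from the urine run. The old QC and neat standards are down equally, which clears your homogenization, and normal retention and pressure argue against the LC.

Photograph the crust, put the instrument in standby and let the source cool. Clean the spray shield and cone or transfer capillary following the manufacturer's procedure, usually with water first to dissolve salts, then aqueous methanol and methanol. Check whether removal requires venting. Inspect the spray needle for deposits, and confirm its position and a steady spray.

Then infuse calibrant and compare absolute intensities with an earlier report before retuning, since autotune can mask losses. If it is still low, look at the vacuum readings, where unusually low foreline pressure suggests a blocked inlet. Replace the capillary or needle if necessary, and then ask for the front ion optics to be cleaned. If infusion is normal but injections remain low, check for a changed method or tune file, a leak after the column or short injections.

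Commit the samples once standards and about five QC injections are within your usual limits, or roughly 20% of historical response. Keep Tuesday's extracts at minus 80 °C and reinject them, as normalization won't recover lost weak features. For future urine batches, divert the salty solvent front to waste.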